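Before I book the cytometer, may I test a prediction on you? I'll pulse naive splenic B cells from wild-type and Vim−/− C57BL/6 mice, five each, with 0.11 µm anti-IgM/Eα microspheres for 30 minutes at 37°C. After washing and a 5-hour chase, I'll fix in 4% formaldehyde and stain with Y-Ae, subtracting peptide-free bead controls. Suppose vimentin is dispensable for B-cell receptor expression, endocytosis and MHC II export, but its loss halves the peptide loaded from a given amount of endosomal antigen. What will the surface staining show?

Y-Ae recognises Eα peptide on I-Ab, so the signal depends on antigen uptake, loading and export. Could the beads deliver different doses to the two genotypes? That would need a difference in binding or internalisation, but 0.11 µm beads are small enough for ordinary receptor-mediated endocytosis, and you've stipulated that both receptor expression and endocytosis are normal. The same bead suspension should therefore deliver comparable amounts. Five hours allows processing and surface delivery, and export is also normal, leaving loading as the only difference.

Both genotypes should stain above their peptide-free controls, with Vim−/− cells showing about half the background-subtracted Y-Ae fluorescence of wild-type cells.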